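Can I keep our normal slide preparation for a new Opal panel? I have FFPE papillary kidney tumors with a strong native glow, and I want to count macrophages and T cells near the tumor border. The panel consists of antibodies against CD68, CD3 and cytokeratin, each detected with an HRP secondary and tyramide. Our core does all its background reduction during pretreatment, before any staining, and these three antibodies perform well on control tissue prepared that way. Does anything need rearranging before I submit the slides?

RNA is vulnerable to alkali, so the timing of background reduction matters when Opal signals report transcripts. In RNAscope, an alkaline peroxide photobleach before hybridization impairs staining, probably by damaging the targets. That is why it belongs after AMP3 and ahead of the first HRP reagent in that assay.

All three of your targets are proteins detected by antibodies. Nothing in your readout depends on intact RNA, and you have no probe amplification trees to wait for. Pretreatment can affect some epitopes, but your control tissue already addresses that concern.

Go ahead with the core's normal order. Let them dewax, retrieve and reduce the background before any dye is present. Then run blocking, primary antibody, HRP secondary and Opal for each marker, stripping the antibodies between rounds. Counterstain and mount as usual. Include your routine positive tissue, a slide without primary antibodies and an unstained section for judging the remaining background. You can then segment the cells and count them along the border.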